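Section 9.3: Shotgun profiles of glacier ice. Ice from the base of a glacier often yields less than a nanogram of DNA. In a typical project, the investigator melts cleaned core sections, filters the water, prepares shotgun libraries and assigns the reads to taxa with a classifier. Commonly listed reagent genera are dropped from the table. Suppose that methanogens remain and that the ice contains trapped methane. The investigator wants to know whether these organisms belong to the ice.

Shotgun sequencing reads whatever DNA enters the library, including DNA introduced during extraction. That material can include methanogens, which contaminant lists overlook because they were compiled chiefly from bacterial studies. Neither survival in the table nor agreement with the trapped gas establishes origin. Dropping other taxa also inflates the survivors by 1/(1 − f), where f is the fraction of reads removed, so discarding half doubles every remaining share.

Carry a sterile-water process control and extraction blanks through the whole procedure, add a library blank, and sequence them all, however low their yield. Classify them against the same database as the ice, making sure that it includes archaea. A bacterial PCR on the blanks is no substitute.

Next, map unfiltered sample and control reads to the methanogen sequences. Compare counts, prevalence and, where coverage permits, single-nucleotide differences, checking overlaps for barcode misassignment. Treat populations that recur in ice and are absent from controls as probably native, and confirm them by independent extraction. How often methanogens contaminate blanks is poorly known, so each project must examine its own.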